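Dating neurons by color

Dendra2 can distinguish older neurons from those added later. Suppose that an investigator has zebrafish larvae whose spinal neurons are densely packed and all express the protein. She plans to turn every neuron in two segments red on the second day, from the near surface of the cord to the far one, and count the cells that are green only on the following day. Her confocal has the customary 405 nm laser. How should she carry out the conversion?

Scan both segments with 405 nm light, stepping the focus through the cord until the deepest neurons are clearly red. Any cell missed now could be counted as new tomorrow.

This wavelength can convert cells above and below the focal plane. That causes trouble when one cell must be singled out from packed neighbors, and simultaneous blue and red light is then worth comparing. Here, however, the whole depth is the target, so conversion in other planes helps. She should use 405 nm as usual and count the green-only cells the next day.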